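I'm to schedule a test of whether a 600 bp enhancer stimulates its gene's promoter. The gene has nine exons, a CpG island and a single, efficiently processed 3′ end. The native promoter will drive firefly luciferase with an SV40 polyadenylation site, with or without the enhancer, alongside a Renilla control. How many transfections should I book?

Uneven DNA uptake is the obvious concern, but Renilla corrects for that. What could double the count is the borrowed 3′ end. When a reporter replaces an inefficient step with a nearly perfect one, anything that improves that step becomes invisible. In genes with alternative 3′UTRs, an enhancer can improve cleavage at a weak proximal site, and SV40 conceals the gain.

That requires a weak site to have been replaced, however. This gene has one 3′UTR and already processes it well, and the standard assay is appropriate for such a promoter.

So two constructs will do. I'll transfect equimolar amounts in triplicate on three separate days, making eighteen wells plus background controls, and calculate one normalized enhancer-to-promoter-only ratio for each day.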